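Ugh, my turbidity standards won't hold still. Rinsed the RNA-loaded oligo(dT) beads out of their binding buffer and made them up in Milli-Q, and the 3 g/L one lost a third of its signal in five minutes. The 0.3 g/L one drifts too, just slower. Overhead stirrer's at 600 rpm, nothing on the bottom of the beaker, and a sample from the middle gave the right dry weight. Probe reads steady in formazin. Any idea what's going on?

Your beads are most likely clumping. RNA-loaded beads can do this within minutes in pure water despite hard stirring, probably because RNA links them. Clumps scatter less light per gram but stay suspended, so the dry weight holds, and they form faster at higher concentration. Compare fresh and five-minute drops under a microscope, then briefly sonicate an aliquot. If the signal recovers, that's your answer.

I'd work through these in order:

1. Replace the Milli-Q, which can also release RNA. Remake the standards with freshly loaded beads in binding buffer containing SDS, such as 100 mM Tris at pH 7.5, 0.5 M LiCl and 1% SDS. Despite the salt, this should keep them apart, probably because SDS coats them. Sonicate briefly before each run, blank with buffer and test the 3 g/L standard first.
2. Check the stirrer. Keep mixing well, but if 600 rpm draws in air, try 200 to 300 rpm.
3. Remove nearby magnets. Chains under the microscope point to magnetic attraction, so keep collections short and redisperse thoroughly.

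If you see only single beads, wipe the probe window and check for bubbles or a bead film.

Should the drift persist, try unloaded oligo(dT) beads in the same buffer. If those hold steady, the RNA is responsible, and you can calibrate with them after checking that they match freshly dispersed loaded beads. Otherwise, read each standard at a fixed time, say 30 seconds, after identical dispersion.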